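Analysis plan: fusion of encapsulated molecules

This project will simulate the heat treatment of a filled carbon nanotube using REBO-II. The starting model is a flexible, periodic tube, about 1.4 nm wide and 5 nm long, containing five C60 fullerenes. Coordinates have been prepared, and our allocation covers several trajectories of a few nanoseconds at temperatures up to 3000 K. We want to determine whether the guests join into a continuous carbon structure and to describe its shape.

The first decision is whether the potential needs adjusting. When cyclic hydrocarbons are meant to fuse into a ribbon within nanoseconds, their hydrogen stays attached and obstructs the reaction. Such runs call for slightly weaker C–H bonds, with enough hydrogen retained to cap the edges. Our guests are fullerenes, so the cell contains only carbon. The C–H terms contribute no force, and we will use standard REBO-II.

1. We will prepare several starting arrangements with different guest orientations, spacings and velocities, so that no conclusion depends on one packing.

2. We will add Lennard-Jones interactions between wall and guest carbons, using ε = 0.00284 eV and σ = 3.4 Å, and relax each arrangement.

3. We will run NVT dynamics with a 0.1 fs step and 0.01 ps damping, heating at 100 K/ps to 3000 K. Each system will be held there for 1 ns and then minimized. We will avoid higher temperatures, which destabilize the host.

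4. We will confirm that the wall is intact, then count the separate guest clusters and the bonds joining the original cages over time.

5. We will count pentagons, hexagons and heptagons, and plot the guest radius along the tube axis. Linked cages retain narrow necks, whereas an inner tube has a more uniform radius. Each assignment will be checked visually.

6. If the cages remain separate or are still changing, we will extend the hold as the allocation permits and report incomplete fusion as such.

Closed, curved products will be accepted as ordinary outcomes, since the guests begin as cages and have nothing to cap an open edge. Flatness will therefore play no part in judging success. The report will describe the structures reached under these conditions and their variation among runs, without converting simulation times into laboratory annealing rates.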